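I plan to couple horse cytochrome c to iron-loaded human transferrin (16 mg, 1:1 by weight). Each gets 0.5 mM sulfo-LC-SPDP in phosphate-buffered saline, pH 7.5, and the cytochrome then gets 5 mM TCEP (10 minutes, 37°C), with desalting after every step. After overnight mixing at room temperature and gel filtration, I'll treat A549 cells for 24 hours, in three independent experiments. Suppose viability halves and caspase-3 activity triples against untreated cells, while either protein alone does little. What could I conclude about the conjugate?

Let's follow the proteins through the chemistry. Both acquire pyridyl disulfides on their amines, TCEP exposes thiols on the cytochrome's linkers, and mixing joins the proteins through a reducible disulfide.

Could we have unfolded them along the way? Taking 8 mg of each, we have about 0.65 µmol of cytochrome and 0.1 µmol of transferrin, against 0.5 µmol of linker per millilitre. In a few millilitres, with some linker hydrolysing, we would modify only a minority of their lysines, under mild conditions. Horse cytochrome c has no disulfides, and its haem is attached by thioethers that TCEP does not cleave. Reduction of its haem iron is reversible and preserves the fold. Transferrin does depend on disulfides, but we remove TCEP before the proteins meet. Unfolding extensive enough to explain the result is therefore unlikely.

Could leftover reagents be killing the cells instead? Free linker, TCEP and released pyridine-2-thione are all small. After repeated desalting, gel filtration and dilution into medium, they should be far below levels likely to halve viability.

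Now we can read the biology. Free cytochrome c enters cells poorly, and transferrin is readily endocytosed but ordinarily harmless, so the weak single-protein effects make sense. Lower viability alone could reflect slower growth, but tripled caspase-3 activity points to apoptosis.

We can conclude that the conjugate reduces A549 viability and activates apoptotic signalling at this dose, where either protein alone does little. The likeliest explanation is that transferrin carries cytochrome c into the cells and enough reaches the cytosol to activate caspases. That route remains an inference. To establish it, we would compare an unlinked mixture of the linker-treated, capped proteins, compete uptake with excess transferrin and check for cytosolic delivery.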